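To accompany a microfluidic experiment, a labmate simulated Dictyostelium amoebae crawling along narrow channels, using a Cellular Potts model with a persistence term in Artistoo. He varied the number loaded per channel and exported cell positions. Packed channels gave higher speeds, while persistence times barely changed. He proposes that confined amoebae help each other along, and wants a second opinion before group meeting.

Cooperation is a premature reading, especially with persistence flat. Propelled Potts cells can come apart and seep through a queue that should hold them back, which exported positions would hide.

He should render each amoeba in a distinct colour and count its separate pixel patches. He should then simulate every loading again, adding only a connectivity constraint, and make sure a lone amoeba still travels normally. The effect's size in channels is unestablished, so this comparison is his evidence. If the speed advantage vanishes or reverses once cells stop splitting, he should regard it as a simulation artefact.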